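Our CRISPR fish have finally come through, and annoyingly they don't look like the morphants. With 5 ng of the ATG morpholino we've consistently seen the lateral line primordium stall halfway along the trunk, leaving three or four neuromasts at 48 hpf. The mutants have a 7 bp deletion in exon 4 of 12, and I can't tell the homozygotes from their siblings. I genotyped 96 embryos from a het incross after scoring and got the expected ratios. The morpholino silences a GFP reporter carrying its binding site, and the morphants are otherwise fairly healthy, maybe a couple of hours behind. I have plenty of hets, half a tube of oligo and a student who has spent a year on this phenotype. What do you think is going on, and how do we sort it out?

My best bet is an off-target morpholino effect. The reporter shows that the oligo binds its target, but says nothing about specificity. Next come genetic compensation, an allele that retains function, and maternal product carrying the homozygotes through.

1. Do the decisive experiment first. Inject a het incross with 2.5 and 5 ng, score about 100 per dose blind, then genotype. If homozygotes still stall, the effect is off-target, provided the allele is null and maternal RNA isn't responsible. If they resist while siblings stall, the morpholino is probably specific and the mutants are compensating.
2. Alongside, stage-match embryos, rescore at 72 hpf and try p53 co-knockdown, to catch delay or toxicity.
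3. Sequence mutant cDNA for exon skipping or cryptic splicing that restores the frame, and check protein if you have an antibody. Reduced transcript with raised paralogues by qPCR would suggest compensation.
4. Start raising homozygotes now. An ATG morpholino also blocks maternal RNA, so maternal-zygotic mutants are the fair comparison.

If it stays ambiguous, delete the promoter or whole locus, which avoids both residual protein and compensation triggered by mRNA decay.

Save the remaining oligo for these tests, and have your student lead them, agreeing beforehand what each outcome means. The first takes about a week, and their assays and a careful mutant comparison can make a thesis chapter either way.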